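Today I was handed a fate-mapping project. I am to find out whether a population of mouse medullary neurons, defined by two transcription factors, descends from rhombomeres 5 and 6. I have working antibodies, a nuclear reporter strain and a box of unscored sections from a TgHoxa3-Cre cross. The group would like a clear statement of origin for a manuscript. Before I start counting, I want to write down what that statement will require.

TgHoxa3-Cre labels descendants of r5 and rostral r6, but leaves those of caudal r6 unmarked. Positive cells in these slides would therefore tell me something, while a completely blank population could still belong to r6. An r5 control cannot settle this, since it only tests a region where the transgene works.

My deciding line must be MafB-Cre, which spans both segments fully. I will set up three separate crosses to our reporter, using MafB-Cre, TgHoxa3-Cre and the r3/r5 driver Egr2-Cre.

Next I need stage-matched embryos from the time these neurons are specified, probably around E11.5. I will take the caudal edge of the Egr2-Cre r5 stripe as my zero and measure how far back each other line labels. Merely seeing signal next to the otic vesicle will not do. Support for these limits is thin, and our reporter or background could move them.

For every mouse in each cross, my score will be reporter-positive, marker-positive cells divided by all marker-positive cells.

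If all three lines label the population, I will call it r5. If only Egr2-Cre fails, I will call it rostral r6. If only MafB-Cre succeeds, I will propose caudal r6, remembering that this is an inference by subtraction. I can argue for another birthplace only if MafB-Cre is negative and my embryos confirm its reach. Partial labeling leaves both mixed origin and mosaic recombination open.

I must also look for Cre expression in the differentiated cells, because some neurons express MafB later, as do microglia. If we can obtain a floxed gene that these neurons need, I will delete it with each driver and see whether cell loss follows the labeling pattern.

Should the extra lines prove unobtainable, the manuscript will describe a negative as excluding r5 and rostral r6 while leaving caudal r6 untested.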